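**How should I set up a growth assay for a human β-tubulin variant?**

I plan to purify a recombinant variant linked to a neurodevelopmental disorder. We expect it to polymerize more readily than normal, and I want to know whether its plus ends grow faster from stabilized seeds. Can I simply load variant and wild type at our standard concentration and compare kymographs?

Find out where the variant grows first, because active tubulin that favors assembly can give nothing measurable at the standard concentration. Titrate it pure from the wild-type range to well below that, with a wild-type control. Use shared concentrations if there are any. If the ranges are separate, fit growth rate against concentration and compare slopes.

Should every dilution fail, try equal parts variant and wild type against pure wild type at the same totals. Choose totals at which the wild-type half cannot grow alone, and check that. This works for yeast α-V410A, though it may not carry over to your protein.

*Why would a better assembler fail to grow?*

For yeast β-T238A, the cause is excessive nucleation, and diluting about threefold makes it measurable. For V410A, the cause is unknown, and even its failure when pure is only anecdotal. It might assemble or clump away from the seeds, or be unable to start on them.

A blend is useful either way. Measure pure if you can, and otherwise report any blend rates as blend rates.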